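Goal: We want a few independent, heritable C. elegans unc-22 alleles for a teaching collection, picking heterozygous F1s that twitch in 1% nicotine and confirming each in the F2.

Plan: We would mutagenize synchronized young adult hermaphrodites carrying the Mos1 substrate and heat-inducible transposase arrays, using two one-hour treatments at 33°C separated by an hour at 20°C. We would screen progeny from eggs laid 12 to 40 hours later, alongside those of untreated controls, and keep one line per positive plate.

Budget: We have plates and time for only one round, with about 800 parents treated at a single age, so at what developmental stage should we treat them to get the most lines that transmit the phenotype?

Twitching in nicotine tells us that an animal's body wall muscle is short of functional UNC-22, whereas founding a line requires the mutation to be in its germ cells. A somatic insertion could separate the two. However, we heat the parents and score their offspring, so insertions in parental muscle cannot mislead us. Embryos already in the uterus during treatment could become mosaics, but they should mostly be laid before our collection begins at 12 hours. Any remaining mosaics that fail to transmit will drop out at the F2, and untreated controls should reveal twitchers already in the stock.

The choice of age therefore depends on which germ cells experience the transposase and then become the eggs we collect. A young adult has finished making sperm and holds many nuclei in meiotic prophase, which mature into oocytes over the following day or two. That fits our window of 12 to 40 hours well. Mature sperm are transcriptionally silent, so we expect most new insertions to arrive through the oocytes.

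Treating larvae is tempting because an early insertion could be copied into many gametes. Those would all carry the same allele, though, and we keep only one line per plate. Younger larvae also offer fewer germ cells and would lay little within our window. L4 animals are closer, but they are making sperm, a process sensitive to heat, so we would risk smaller broods. Older adults would be running out of sperm just when the exposed oocytes were ready.

Our main uncertainty is yield. Although unc-22 is a large target, Mos1 produces few insertions per genome. If each parent gave us 25 progeny in the window, we would screen 20,000 F1s, and we could still end up with very few alleles or none. We have no good reason to expect another age to improve those odds.

We should treat all 800 as young adults, around the appearance of their first eggs, and collect as planned. We can be fairly confident in that stage, though much less so in the number of lines.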